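A treatment that acts on the making of a signal will seem to act on whatever the signal stands for. I've met this twice in my reading.

Bacterial responses to oxidants are often ranked using a reporter enzyme, β-galactosidase. Oxidants probably inactivate it or hinder its synthesis, each to a different degree, so a strong inducer can rank as weak. Measuring messenger RNA avoids the enzyme altogether.

With ACAT, which converts cholesterol to esters, the error goes upward. An inhibitor lets unused cholesterol collect nearby, so cells make a surge of ester after washout and recovery looks too good. Assaying extracts with a fixed excess of cholesterol removes that influence.

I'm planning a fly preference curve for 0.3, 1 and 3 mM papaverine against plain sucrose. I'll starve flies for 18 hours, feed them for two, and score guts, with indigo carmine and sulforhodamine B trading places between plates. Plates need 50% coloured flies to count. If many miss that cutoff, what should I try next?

Longer starvation is tempting, but assumes that colourless means unfed. Colour stands for eating as enzyme activity stands for induction, or ester for recovery, and my treatment can reach it too. Papaverine reduces indigo carmine's visibility with time. The mechanism is unknown, so only the pattern carries over.

Flies that ate blue papaverine could be scored empty, failing good plates, while mixed feeders scored red would inflate avoidance on the plates that pass. Failures concentrated in that pairing would support this. Relabelling colourless flies wouldn't recover the hidden mixed feeders.

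I'd keep only the red-papaverine plates and repeat without a swap. Better still, I'll start that way: 0.5 mg/mL sulforhodamine B with every papaverine dose, and 0.25 mg/mL indigo carmine in plain sucrose. I'll alternate positions, retain the 50% cutoff, and add red-versus-blue sucrose plates to measure colour bias.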